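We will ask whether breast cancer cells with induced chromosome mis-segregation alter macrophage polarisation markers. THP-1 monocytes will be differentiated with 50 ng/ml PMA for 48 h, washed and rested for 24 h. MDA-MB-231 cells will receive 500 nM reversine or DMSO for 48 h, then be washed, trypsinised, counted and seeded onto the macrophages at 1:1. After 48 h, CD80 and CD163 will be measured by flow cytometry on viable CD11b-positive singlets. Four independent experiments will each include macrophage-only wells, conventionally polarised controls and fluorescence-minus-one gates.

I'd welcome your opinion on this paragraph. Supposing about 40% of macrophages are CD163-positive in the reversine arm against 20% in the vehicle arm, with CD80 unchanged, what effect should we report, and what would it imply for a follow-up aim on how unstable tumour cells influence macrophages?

Let's follow the reversine first, since drug reaching the macrophages could alter them directly. Most leaves with the medium, and more goes during washing, trypsinisation and resuspension. A rough thousandfold dilution leaves 0.5 nM. The cells could retain some, but they occupy only around a thousandth of the new culture volume, so we would need strong accumulation that survived every wash to approach an active dose. That is unlikely for a reversible inhibitor.

Next we follow the tumour cells. Counting equalises the input, but after mis-segregation they will probably divide less, and some will senesce or die. Having fewer tumour cells should, if anything, weaken a tumour-driven rise in CD163. Senescent secretions or uptake of dying cells could contribute substantially, but these would be routes by which the treated cells affect macrophages, so they bear on mechanism without cancelling the observation.

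Finally, everything reaches the cytometer. If CD163-negative tumour cells leaked into our gate, faster growth in the vehicle arm would dilute its positive fraction. To turn 40% into 20%, however, they would have to make up at least half of the gated events. MDA-MB-231 cells are essentially CD11b-negative and we are selecting viable singlets, so that is implausible.

We should report that reversine-pretreated cells double the CD163-positive fraction of THP-1 macrophages relative to vehicle-treated cells, a rise of 20 percentage points, with CD80 unchanged. The macrophage-only wells will place both arms against baseline. This is a shift towards an M2-like marker profile, which does not yet demonstrate immunosuppression. It justifies a follow-up aim asking whether soluble factors, contact or corpse uptake carry the signal, whether an independent way of inducing mis-segregation reproduces it, and whether macrophage function changes.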